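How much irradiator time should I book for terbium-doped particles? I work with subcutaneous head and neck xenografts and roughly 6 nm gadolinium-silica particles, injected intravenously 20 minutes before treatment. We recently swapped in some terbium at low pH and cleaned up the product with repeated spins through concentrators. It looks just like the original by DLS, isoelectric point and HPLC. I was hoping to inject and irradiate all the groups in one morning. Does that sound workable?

Measure a new blood and tumor time course before you book anything. Give the original and doped particles at treatment dose to mice with your xenografts. Take at least three animals per particle at 20 minutes, 1 hour, 4 hours, 24 hours and one week. Quantify terbium and gadolinium in blood, tumor, kidneys, liver, spleen and healthy tissue under the beam. You can add MRI between harvests, though less gadolinium per particle changes the signal.

You are looking for each particle's window, when blood and nearby tissue have largely emptied but the tumor has not. Add harvests if that transition lands in a gap. Don't simply take the highest tumor value, because two particles can peak together while one is still circulating heavily and could boost the dose to normal tissue.

Your matching checks cannot answer this. Acid and repeated spins may strip out the small end of the distribution, and kidney filtration is very sensitive to size at about 6–8 nm. DLS is dominated by larger particles, so a 1–2 nm move can pass unseen. Your wait could stretch from minutes to many hours.

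To check size properly, put both samples through Taylor dispersion analysis with ICP-MS detection, back to back. Fit a sum of Gaussians to tell fragments from particles. For each, D = r²t/(24σ²), with r the capillary radius, t the mean elution time and σ² the variance in time. Then diameter equals kT/(3πηD), with kT the thermal energy and η the viscosity. Equal sizes still won't excuse you from the mouse work.

Also see whether the tissue terbium-to-gadolinium ratio matches what you injected, which is reassuring about stability but not conclusive. If more reaches the liver, get enzymes and histology. If the windows differ, include same-interval groups before giving terbium the credit.

Little evidence exists here and the size explanation is a hypothesis, so don't borrow anyone else's interval either.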